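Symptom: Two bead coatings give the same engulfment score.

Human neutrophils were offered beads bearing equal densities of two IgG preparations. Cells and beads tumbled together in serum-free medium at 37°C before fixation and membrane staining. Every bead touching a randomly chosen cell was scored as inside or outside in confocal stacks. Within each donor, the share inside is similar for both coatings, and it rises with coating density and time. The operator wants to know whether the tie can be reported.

Action: Report the tie, with its uncertainty.

A tie deserves suspicion when beads have been delivered to pipette-held cells. Under those conditions a weak opsonin can look as effective as a strong one, possibly because prolonged contact or handling encourages engulfment. Here the cells met their beads while tumbling in suspension, so nobody imposed the contact. The scoring also separates internalized beads from those that are merely attached, and the response to density and time shows that a plateau is not concealing a difference.

Proceed with the ordinary analysis. For each donor and coating, divide the number of beads inside by the number inside plus the number attached outside. Keep cells that bound beads but engulfed none in the tally. Calculate the difference between coatings within each donor at the same density and time, then give the mean difference and its confidence interval. State that no difference was detected under these conditions, and let the interval show how large a difference remains possible. There is no need to repeat the work with another assay.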